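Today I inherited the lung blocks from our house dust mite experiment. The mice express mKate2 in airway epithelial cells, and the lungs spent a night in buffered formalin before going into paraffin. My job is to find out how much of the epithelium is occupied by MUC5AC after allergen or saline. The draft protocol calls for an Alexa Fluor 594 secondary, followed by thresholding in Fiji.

I cannot count on that red channel being empty. Even after formalin, wax and dewaxing, mKate2 can fluoresce unaided, and Texas Red filters would add those cells to my mucin area. I will use Alexa Fluor 647 instead. First, though, I will compare dewaxed, DAPI-only sections from reporter and nonreporter lungs, keeping allergen exposure, processing and imaging identical. I have no figure for how much fluorescence remains, so I need to look. The reporter-only slide must give nearly zero area at my 647 threshold before I trust any mucin measurement.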